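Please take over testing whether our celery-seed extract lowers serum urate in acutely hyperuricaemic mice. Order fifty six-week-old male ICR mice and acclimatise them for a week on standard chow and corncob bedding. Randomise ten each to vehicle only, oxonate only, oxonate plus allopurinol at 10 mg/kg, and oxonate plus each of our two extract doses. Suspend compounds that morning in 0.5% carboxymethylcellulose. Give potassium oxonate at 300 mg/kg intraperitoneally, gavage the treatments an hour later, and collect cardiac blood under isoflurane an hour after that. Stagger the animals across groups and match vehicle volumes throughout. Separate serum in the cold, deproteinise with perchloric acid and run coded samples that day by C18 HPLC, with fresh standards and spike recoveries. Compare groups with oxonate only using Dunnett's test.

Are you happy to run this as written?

The urate reaching the column needs to represent what was circulating when the mouse was bled. The dosing schedule is reasonable for that purpose, since oxonate should still be restraining uricase at two hours and oral allopurinol acts quickly. The vehicle and allopurinol groups will show whether the model worked. A slowly absorbed extract could be missed, but the question concerns an acute effect. Brief isoflurane exposure is shared across groups, and HPLC avoids the interference that plant antioxidants can cause in peroxidase assays.

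The weak point is the wait while blood clots. Mouse blood carries substantial xanthine oxidase activity, and blood cells sitting in a tube release hypoxanthine as their nucleotides break down. The enzyme converts this into new urate, which oxonate does not prevent. Over a clotting period of roughly half an hour, the addition could be appreciable relative to the true concentration. Cold separation slows the reaction, but the clotting time and temperature are unspecified, and the enzyme remains active until the acid is added.

This error would not be shared equally. Blood from oxonate-only mice would keep making urate, whereas blood from allopurinol-treated mice would carry its own inhibitor into the tube. Any absorbed xanthine oxidase inhibitors from celery seed could do likewise. Part of the apparent lowering could thus arise after collection, with the positive control looking reassuring for the same reason. Staggering cannot remove this bias, and fresh standards and spike recoveries can be excellent while measuring urate that formed during clotting.

The protocol should be run with one change, replacing clotted serum with rapidly quenched plasma. Draw each sample into an ice-cold heparin tube, spin it immediately in the cold, and add the plasma to perchloric acid within a fixed few minutes, reporting the result as plasma urate. Continued urate formation in standing mouse blood is very likely. Its size here is uncertain, but the risk of exaggerating the extract's effect is sufficient to justify this small alteration.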